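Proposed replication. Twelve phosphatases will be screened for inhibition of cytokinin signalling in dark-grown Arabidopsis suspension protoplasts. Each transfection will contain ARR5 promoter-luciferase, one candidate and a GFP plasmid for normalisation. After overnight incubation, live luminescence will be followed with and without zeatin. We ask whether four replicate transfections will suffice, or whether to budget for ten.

Reviewer's comment. Uneven transfection is the obvious argument for ten, but the GFP normalisation already addresses it.

Replication depends on effect size as well as scatter, and this design seeks a change in a signal that has been left to accumulate beforehand. When old product dominates a measurement, ordinary variation in it can exceed the new response. Here the overnight incubation will hide most induction, probably beneath existing luciferase, so even ten replicates could miss real inhibitors.

The applicants should enlarge the response first. Readings should begin about six hours after transfection, with 1 µM trans-zeatin added an hour later. As the ARR5 reporter is only weakly induced even then, they should also co-express the B-type regulator ARR2, starting at 1 µg plasmid per 200,000 cells. I recommend titrating it from 0.5 to 2 µg for the best mock-subtracted signal relative to scatter. On that schedule, with ARR2 present, four to six replicates are a reasonable budget for detecting strong inhibition.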